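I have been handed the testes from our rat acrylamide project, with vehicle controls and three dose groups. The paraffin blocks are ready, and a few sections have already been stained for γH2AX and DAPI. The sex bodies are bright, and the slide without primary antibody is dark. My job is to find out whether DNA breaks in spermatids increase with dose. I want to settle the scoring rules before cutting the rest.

The usual approach is to count everything inside the DAPI outline, but that outline can take in signal from the acrosome pressed against the nucleus. Anti-γH2AX may cross-react with this structure in mice. The idea is unconfirmed, and labs disagree about the signal in round spermatids, so I must check it in our rats.

My controls cannot settle this. Leaving out the primary removes unwanted binding too, and sex bodies prove only that the intended target is recognized.

I will add peanut agglutinin to mark acrosomes, exclude bleed-through with single stains, and inspect individual confocal planes at every stage in vehicle animals. Wherever γH2AX follows the acrosome, I will subtract the acrosome mask, widened by the measured optical blur, from the DAPI mask. Everywhere else I will keep the whole nucleus.

Elongating spermatids make real γH2AX as they remodel chromatin, so I need matched steps across doses. A dose effect that vanishes on masking may be acrosomal. Any that remains needs an independent antibody and TUNEL before I report it.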